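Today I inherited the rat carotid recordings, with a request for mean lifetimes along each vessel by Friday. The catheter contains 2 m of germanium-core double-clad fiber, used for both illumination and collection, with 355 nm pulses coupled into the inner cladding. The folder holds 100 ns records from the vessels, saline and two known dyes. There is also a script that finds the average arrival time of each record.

A quick run of that script would make the lifetimes too short wherever the catheter's own fluorescence contributes more than it did during calibration. Dim patches could look like biochemical changes. The emission filters will not protect me, because glass and artery emit in the same bands.

Timing should help, though. With this coupling, the fiber glows mainly where the laser enters, probably because light in the core is absorbed quickly. Arterial light has to make the round trip, about 20 ns here. If the early burst is 5% of a record, it drags the centroid forward by about 1 ns.

I will overlay saline and vessel traces, find the trough after their shared first peak, and keep only the later pulse, from before its rise through five to seven lifetimes. After removing the baseline, I will process one dye identically in each channel. My lifetime is then the vessel centroid minus the dye centroid, plus the dye's known lifetime.

The separation has only been shown on one setup, so I need to see flat saline within my gate, an unsaturated burst and a correct value for the second dye.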